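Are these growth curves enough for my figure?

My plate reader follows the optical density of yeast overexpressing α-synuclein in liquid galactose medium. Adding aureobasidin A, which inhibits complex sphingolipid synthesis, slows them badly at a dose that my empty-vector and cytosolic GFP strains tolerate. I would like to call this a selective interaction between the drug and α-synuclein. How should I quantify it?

Best answer: You need another strain first. α-Synuclein goes to the plasma membrane, and neither control sends anything there. With sphingolipid production impaired, simply anchoring GFP to that membrane can make it accumulate in puncta and hinder growth, although free GFP remains harmless. That could account for your whole effect.

Append the last nine amino acids of Ras2 or Ste18 to the very end of GFP, keeping your plasmid backbone and promoter. Make both if you can, because their delivery routes may differ. Without drug, look for a fluorescent cell rim, normal growth and protein levels near those of α-synuclein.

Then run all strains together. Divide each strain's growth rate with drug by its rate with solvent. If anchored GFP drops as far as α-synuclein does, describe a general sensitivity to membrane-targeted protein. If α-synuclein drops further, the gap is your candidate selective effect.

The evidence for this comes from microscopy and qualitative spot assays, so let the new strain tell you how large the effect is with your drug in liquid culture.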